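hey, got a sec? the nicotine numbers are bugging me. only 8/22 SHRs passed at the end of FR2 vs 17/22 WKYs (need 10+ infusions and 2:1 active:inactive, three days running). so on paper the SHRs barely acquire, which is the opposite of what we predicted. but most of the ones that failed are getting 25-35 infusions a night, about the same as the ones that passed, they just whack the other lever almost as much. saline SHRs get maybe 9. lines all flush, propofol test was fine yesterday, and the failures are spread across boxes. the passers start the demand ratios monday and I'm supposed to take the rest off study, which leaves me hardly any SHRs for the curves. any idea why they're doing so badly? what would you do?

I think many of your SHRs just aren't discriminating yet. They take as much as the passers and about three times as much as saline controls. SHRs are hyperactive, nicotine can add to that, and at FR2 indiscriminate pressing may earn all they want.

Don't take them off study, since you'd be selecting early discriminators and could exaggerate the strain gap. Before Monday, agree an amendment with your PI for both strains: also advance patent rats failing only 2:1 whose three-day mean infusions exceed the upper 95% confidence limit of the same-strain saline mean. With saline near 9, your cutoff of 10 means little. Document it as post hoc and report acquisition and demand under both rules.

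Count those reaching 2:1 during escalation, over a window fixed now, as late acquirers and include their curves. Don't reapply the intake cutoff, since intake falls with price. They may not all get there. If both levers track together, count them as non-acquirers. Nonspecific activation is then more plausible, and saline substitution afterwards would help settle it.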